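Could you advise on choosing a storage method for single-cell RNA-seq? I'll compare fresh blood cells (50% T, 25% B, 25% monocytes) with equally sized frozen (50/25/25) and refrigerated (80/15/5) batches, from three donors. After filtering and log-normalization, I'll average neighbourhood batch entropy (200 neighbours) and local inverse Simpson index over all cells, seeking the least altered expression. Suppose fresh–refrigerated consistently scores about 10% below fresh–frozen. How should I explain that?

Both scores measure how evenly batch labels are represented in each neighbourhood. Because neighbours mostly share a cell type, that depends on cell proportions as well as expression. The useful comparison is therefore with what you would score if storage left expression completely unchanged.

For fresh versus frozen, every cell type is split equally between batches, giving an ideal entropy of 1 bit and an inverse Simpson index of 2. For fresh versus refrigerated, the splits are 50:80 for T cells, 25:15 for B cells and 25:5 for monocytes. These give entropies of about 0.96, 0.95 and 0.65, and indices of about 1.90, 1.88 and 1.38. The three types make up 65%, 20% and 15% of the pooled cells, so the averages are about 0.91 and 1.82.

Composition alone therefore lowers both scores by about 9%, which is nearly your whole gap. Sampling noise with 200 neighbours is small and affects both comparisons similarly. Consistency across donors does not distinguish the explanations, because the same imbalance recurs each time, and the two metrics agree because they use the same label proportions.

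I would explain the result as the expected consequence of the refrigerated batch's different composition. It does not show that refrigeration alters expression more, and the remaining percentage point or so is too small to interpret. To compare expression, subsample all batches to identical cell-type counts, rebuild the neighbourhoods and rescore each type, making sure that each has comfortably more than 200 cells or reducing the neighbourhood size. Support that with donor-paired pseudobulk comparisons against fresh cells within each type. The relative loss of monocytes and B cells is a separate, good reason to prefer freezing if you need representative proportions, but these scores do not establish which method preserves expression better.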